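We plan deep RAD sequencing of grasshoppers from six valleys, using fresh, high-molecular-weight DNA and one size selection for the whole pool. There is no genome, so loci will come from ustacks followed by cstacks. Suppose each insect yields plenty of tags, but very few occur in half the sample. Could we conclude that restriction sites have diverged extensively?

Degraded DNA would be most people's first suspect, but your starting material makes that unlikely. My concern is that you would be reading biology into absences reported by a matching algorithm. An item that is missing and an item that failed to be matched leave the same blank.

In plant data, cstacks can lose most shared tags with no warning, particularly deep ones, perhaps because sequencing errors make them appear repetitive. I can only suspect this in grasshoppers, but it would understate sharing and exaggerate divergence.

Before interpreting the blanks, label every consensus sequence with its insect, pool them, and merge with ustacks using `-m 1 -M 2 -N 4`. Count distinct insects per cluster and apply the same 50% threshold. If this recovers nearly all the shared cstacks tags plus many more at comparable settings, the merge was creating absences. To estimate divergence from SNPs, first reduce retained tags that are at least 98% identical to one representative, and only then align reads, because alleles kept as separate references mask the variation you want.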